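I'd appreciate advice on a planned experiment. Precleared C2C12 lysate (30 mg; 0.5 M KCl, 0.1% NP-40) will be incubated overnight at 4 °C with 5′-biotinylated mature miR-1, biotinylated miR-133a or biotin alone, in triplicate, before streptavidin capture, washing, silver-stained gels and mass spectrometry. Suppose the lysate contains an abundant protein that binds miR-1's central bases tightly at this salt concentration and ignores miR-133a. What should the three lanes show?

Start with how much protein there is to catch. If your binder makes up roughly 0.01 to 0.1% of the lysate, you have 3 to 30 µg, or 60 to 600 pmol at 50 kDa. Assuming a few hundred picomoles of bait and enough streptavidin to capture it, even 1% recovery gives 30 to 300 ng, against a silver-stain limit of a few nanograms. Endogenous miR-1, probably a few picomoles or less, would hardly compete.

The biotin could obstruct binding on an RNA of only 22 nucleotides, but it would have to interfere with the actual contact site. The central bases lie about ten nucleotides from the tag, roughly 3 to 6 nm along the strand, plus any linker. Your protein also binds before bulky streptavidin arrives. A protein that grips the 5′ phosphate, such as Argonaute, could be missed, but a central-base binder should be unaffected.

Nucleases could also consume bait overnight. Cold and 0.5 M KCl slow many of them, while a tight, abundant binder should load within minutes and shelter its site. Nearly all the bait would have to be cut to erase the band, which is unlikely, although RNase inhibitor is a sensible addition.

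You should see a distinct band at the protein's molecular weight in the miR-1 lane, absent or at background in the miR-133a and biotin lanes, with matching enrichment by mass spectrometry. All three lanes will share some bead-binding and naturally biotinylated proteins, and the two RNA lanes may share general RNA binders.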